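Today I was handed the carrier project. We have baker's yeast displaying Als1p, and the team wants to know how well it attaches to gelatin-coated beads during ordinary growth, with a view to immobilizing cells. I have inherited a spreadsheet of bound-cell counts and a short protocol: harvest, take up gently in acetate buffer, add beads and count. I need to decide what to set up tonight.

I keep stopping at "harvest." Als proteins respond to force, and with Als5p, one pelleting and gentle resuspension can add roughly 70% to initial binding. I don't know the figure for Als1p, so I can't rescue the spreadsheet by dividing.

Tonight I'll inoculate buffered medium. Tomorrow I'll pipette the culture slowly into tubes, add beads and shake for exactly eight minutes. Those never-spun cells will supply my answer. If the team insists on acetate, I'll first mimic the exchange using the culture's own medium, and keep that procedure only if binding matches the unspun cells.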